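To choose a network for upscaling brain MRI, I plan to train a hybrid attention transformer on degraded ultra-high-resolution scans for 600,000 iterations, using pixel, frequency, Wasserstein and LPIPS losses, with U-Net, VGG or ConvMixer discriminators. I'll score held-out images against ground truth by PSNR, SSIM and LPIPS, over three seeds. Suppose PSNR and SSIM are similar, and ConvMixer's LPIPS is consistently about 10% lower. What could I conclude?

Let's start with what LPIPS responds to: distances between features from a network trained on natural photographs, averaged across the image. It rewards matching texture and edges, but has no knowledge of brain anatomy. A faint grid, invented fine texture or a small false vessel may cost very little.

We are also training on LPIPS, so each generator is being pushed to find whatever lowers that score, including patterns it fails to penalize. All three share that loss, but the discriminator determines how strongly such patterns are opposed. Held-out images don't protect us, because a learned artifact carries over to new scans.

Now suppose ConvMixer gives no anatomical benefit and simply constrains the generator less. We could see lower LPIPS in every seed, with similar PSNR and SSIM, since faint or local artifacts barely move those averages. That is exactly our result, and a 10% gap is small enough to arise this way.

We can conclude that ConvMixer achieves lower LPIPS on these degraded scans, but we can't yet say it produces more faithful images. Before choosing, we should inspect magnified outputs and difference maps against ground truth, check Fourier spectra for periodic peaks, and have readers rate small structures and artifacts. If ConvMixer adds distortions, we should reject it despite its score.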